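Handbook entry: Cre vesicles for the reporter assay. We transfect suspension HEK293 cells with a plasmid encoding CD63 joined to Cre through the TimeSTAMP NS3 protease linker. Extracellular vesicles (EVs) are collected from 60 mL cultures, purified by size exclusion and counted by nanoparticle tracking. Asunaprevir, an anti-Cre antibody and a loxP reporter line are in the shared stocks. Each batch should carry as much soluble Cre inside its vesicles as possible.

1. **Keep asunaprevir out of the production culture and all purification buffers.** Blocking the protease during loading and washing afterward sounds sensible, but leaves nearly all the Cre tethered. Without drug, cleavage appears slow enough for some fusion to reach vesicles first. Low doses and pulses are untested, so use them only if they outperform no drug.

2. **Set up two controls.** A culture in 3 µM asunaprevir marks the uncleaved fusion. A culture expressing unanchored Cre shows how much enters without sorting, which should be little or none.

3. **Harvest about 48 hours after transfection, purify, and use or freeze.** Even days of warming should not be expected to release more Cre. Poor cleavage calls for a new batch under changed production conditions.

4. **Blot cell lysates and equal numbers of particles.** Free Cre runs near 38 kDa and the fusion near 100 kDa. Record free/(free + fusion), but select conditions by free Cre per particle, because a well-cleaved batch can still be poorly loaded.

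5. **Check each new construct.** Compare aliquots after 0 and 24 hours at 37 °C to see whether it is an exception. Also digest EVs with protease, with and without detergent. Luminal Cre survives only while membranes are intact.

6. **For more free Cre, reclone with a Synechocystis DnaB mini-intein.** Include C1A to block N-terminal cleavage and S155D to improve the ratio of free to fused cargo.

7. **Assay delivery separately, because Cre must still escape endosomes.** Titrate chloroquine around 50 µM, monitor viability and read the reporter at 48 hours. Use fusogen-bearing Cre vesicles as the positive control.

This guidance rests on limited blot evidence for CD63 and Cre in HEK293-derived cells, so trust the ranking of conditions more than any percentage. Delivery is established only for the intein design, with chloroquine.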